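A fatty-acid-tagged oligonucleotide drug emerges from a sizing column at the position of albumin, the main protein of plasma. Albumin seems the obvious carrier, but the peak can persist in plasma that has none, possibly because scarcer proteins of similar size bind the drug.

On mouse brain blots, an amyloid antibody can give a band near 55 kDa that resembles an amyloid cluster. It can also appear in mice carrying only human tau, possibly through cross-reaction. Each assignment rests on one property that several molecules can share.

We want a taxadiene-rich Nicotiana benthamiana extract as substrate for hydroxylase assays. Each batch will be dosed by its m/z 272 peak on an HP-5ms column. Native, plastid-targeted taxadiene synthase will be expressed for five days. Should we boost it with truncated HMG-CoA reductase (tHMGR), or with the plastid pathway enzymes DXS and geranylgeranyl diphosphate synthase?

The dose will depend on a single peak from a crude extract, and such a peak sums whatever arrives together.

| Part | Plasma | Brain | Leaf |
|---|---|---|---|
| Measured | Size | Size and antibody binding | Retention and one ion |
| Assumed | Albumin | Amyloid | Taxadiene |
| Alternative | Possibly another carrier | Possibly tau | A host compound |
| Revealing sample | No albumin | Tau only | Booster only |

A tHMGR batch would appear richer than it is, so the assays would receive too little substrate, and a good hydroxylase could look poor.

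Choose DXS with geranylgeranyl diphosphate synthase, which should give a real gain of roughly tenfold. HMGR, particularly when truncated, instead raises a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Before using any tHMGR batch, take full scans and check for 218, 203, 175 and 147, beside an extract of leaves given tHMGR without taxadiene synthase. Separate the two peaks before calculating a dose.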